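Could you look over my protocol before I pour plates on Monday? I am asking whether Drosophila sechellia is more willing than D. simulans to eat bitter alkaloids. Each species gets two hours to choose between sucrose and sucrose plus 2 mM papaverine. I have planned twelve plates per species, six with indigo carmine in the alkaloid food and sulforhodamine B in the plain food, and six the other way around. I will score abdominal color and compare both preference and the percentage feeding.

Six of your plates per species put papaverine and indigo carmine in the same food, where the blue can become less visible with time. Papaverine eaters may then look empty, and mixed feeders may look red. A species that readily accepts the alkaloid could seem to dislike it and to feed poorly. Your other six plates would only dilute that bias.

Here is what I would do.

1. Pour all twelve with 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in plain sucrose, varying their positions.
2. Give each species additional plates of red versus blue sucrose, since their dye preferences may differ.
3. Feed each dyed food alone to each species, then dissect the guts to confirm detection.
4. Hold both dyes in fly-free food, with and without 2 mM papaverine, for your whole storage and feeding period. The fading has only been described qualitatively, and this helps distinguish it from small meals.
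5. Compare species using (red − blue)/(red + blue + purple) on plates with at least half the flies colored. Negative values indicate avoidance. Report the percentage colored separately.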